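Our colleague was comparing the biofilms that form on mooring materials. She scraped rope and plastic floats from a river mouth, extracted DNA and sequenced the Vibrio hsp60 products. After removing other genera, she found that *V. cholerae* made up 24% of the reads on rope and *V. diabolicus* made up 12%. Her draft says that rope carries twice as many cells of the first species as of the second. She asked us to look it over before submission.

Our review advised withdrawing that sentence, because even the ranking could be wrong. With this marker, *V. cholerae* and *V. vulnificus* tend to look more common than they are. At about a quarter of reads, the cell share may be half that or slightly less. Meanwhile, *V. diabolicus* can be underrepresented severalfold.

The two inflated species have an hsp60 gene on each chromosome. That may be part of the explanation, but primers may also discriminate, so a copy-number adjustment would not settle the matter.

We recommended mixing equal counted numbers of her main species and putting them through her entire procedure, starting with extraction. Each species' read share divided by its cell share gives its efficiency. She should divide every biofilm read share by the matching efficiency, then rescale the results to sum to 100%. Separate mixtures with unequal known proportions will show how much error remains.

That check matters because the expected pattern is sparsely documented and unverified in field material. For now, she should write that *V. cholerae* supplied 24% of reads, which probably exceeds its share of cells.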